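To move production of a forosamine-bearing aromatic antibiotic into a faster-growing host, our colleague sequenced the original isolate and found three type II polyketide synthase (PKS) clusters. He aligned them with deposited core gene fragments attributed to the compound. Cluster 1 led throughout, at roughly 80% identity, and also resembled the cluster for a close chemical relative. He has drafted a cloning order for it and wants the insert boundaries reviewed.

The boundaries can wait until the cluster is identified. Core genes are conserved across different products, and deposited fragments may be only putatively assigned. The producer can therefore trail on every gene and have no hit to a chemical relative. A near-identical match across a complete, verified cluster would be strong evidence, but these scores provide only a shortlist.

1. List the enzymes behind the compound's distinctive features. For forosamine, search the whole genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS. Look for complete hits lying together near a glycosyltransferase, and discount weak, scattered ones.

2. Provisionally assign the whole molecule to the cluster holding those genes and a complete minimal PKS. This decision matters most. If cluster 3 qualifies, do not retain cluster 1 as the backbone supplier. Propose cooperation only if a required function is missing or experiments demand it. If the candidates share the sugar genes and nothing else separates them, record the origin as unresolved.

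3. Compare transcripts or proteins from all three clusters in producing and nonproducing cultures. For silent clusters, overexpress SARP family activators in several media, alongside an empty-vector control.

4. Inactivate the ketosynthase or chain length factor of the cluster that tracks production. Confirm that the antibiotic disappears and that complementation brings it back.

5. Express that entire cluster in the new host, with and without the activator. An unproductive clone may simply need activation, so it does not establish a need for a second cluster.

Throughout, also track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Leave this modification out of step 1, since its genes can lie elsewhere.

This approach rests on limited evidence, and other laboratories' results are mixed. He should check his assignment through step 4 before paying for the clone.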